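Anyone screening antibacterials would assume that a compound which fails at a high dose will fail at a low one. Yet certain plant flavonols stop Staphylococcus growing only within a window, and above it the bacteria come back, possibly because the compound clumps.

A pharmacist might similarly expect a fuller film to deliver more medicine. But load a slow-dissolving gel heavily with nanoparticles of a poorly soluble drug and delivery can collapse, probably because drug solidifies inside. In each case, abundance hides what the material can do.

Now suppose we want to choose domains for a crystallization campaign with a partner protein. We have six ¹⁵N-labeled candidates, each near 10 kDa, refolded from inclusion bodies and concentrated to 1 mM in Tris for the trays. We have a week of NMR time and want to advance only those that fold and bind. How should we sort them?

Notice that these stocks are crowded too, and anything inclined to self-associate may then show only part of its character. Our readout would be HSQC dispersion, and here we actually know how it gets lost. Aggregates rotate sluggishly, their ordered residues disappear, and the remaining flexible residues resemble a random coil. We could throw out our best binder as unfolded.

So give every clustered spectrum a second trial. Bring the protein to about 20 μM, collect many more scans, and raise CHAPS gradually to about 10 mM. If dispersed peaks emerge, keep that candidate as probably folded, though in need of better solution conditions. And don't reject it for failing to bind in CHAPS, which may get in the way. Label the partner, leave out the detergent, add a slight excess of unlabeled candidate, and look for peaks that shift or weaken relative to a nonbinding control.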